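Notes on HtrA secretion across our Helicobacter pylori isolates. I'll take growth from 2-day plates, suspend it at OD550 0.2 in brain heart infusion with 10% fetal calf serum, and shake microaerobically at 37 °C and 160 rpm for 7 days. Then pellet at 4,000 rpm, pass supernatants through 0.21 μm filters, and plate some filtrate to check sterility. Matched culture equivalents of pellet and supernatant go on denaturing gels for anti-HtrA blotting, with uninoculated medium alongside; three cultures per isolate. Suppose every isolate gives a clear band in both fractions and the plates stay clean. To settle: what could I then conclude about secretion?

The step I would look at hardest is the seven days in broth. Starting at OD550 0.2, H. pylori will usually reach stationary phase within roughly one to two days. Your cultures then spend several more days in spent medium, losing viability, turning coccoid and lysing. HtrA is an abundant, fairly stable periplasmic protein, so even outer membrane damage can release it, and it can accumulate once outside.

How much leakage would it take to mislead you? A sensitive blot could give a clear band from a few percent of the cellular HtrA, and after a week I would expect at least that much damage, probably far more. You would therefore see HtrA in both fractions whether or not an isolate secreted it. Clean plates show only that no culturable cells passed the filter, which still admits soluble proteins and small vesicles. Uninoculated medium excludes a cross-reacting serum band, but says nothing about lysis.

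From this result, you could conclude that every isolate makes HtrA and that it is present in the cell-free fluid of old cultures. You could not conclude that they all secrete it, or compare their secretion, since differences might reflect how readily they die. H. pylori does release HtrA, but this experiment cannot separate that process from leakage.

I would inoculate washed, actively growing cells and sample at about 6, 12 and 24 hours, checking for rising viable counts and spiral morphology. Blot both fractions for a cytoplasmic marker such as RNA polymerase and, ideally, a normally retained periplasmic protein, alongside a lysate dilution series. Avoid urease and GroEL as markers, because they commonly appear outside H. pylori. If the extracellular share of HtrA clearly exceeds that of the markers during growth, you have evidence for selective release.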